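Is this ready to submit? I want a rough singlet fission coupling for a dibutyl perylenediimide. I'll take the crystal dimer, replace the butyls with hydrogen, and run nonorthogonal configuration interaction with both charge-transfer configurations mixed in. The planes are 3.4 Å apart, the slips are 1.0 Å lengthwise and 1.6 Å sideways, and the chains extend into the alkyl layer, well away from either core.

The usual fear is a coupling made far too small by neglecting charge transfer, but you have included it.

You are also deleting atoms before calculating something that passes between two molecules. A group that hardly affects its own molecule can still matter to the pair, probably by touching the partner's π system. In perylenediimides slipped about 3 Å lengthwise and very little sideways, chains lie over the neighbouring core and can change the coupling up to about twofold, so those models need at least ethyl.

Your slips are quite different, and your butyls lie clear of the partner, so cutting them removes no such contact. In packings like this, hydrogen usually comes within about 10 meV of ethyl, which suits a rough estimate. Keep the crystal slips and spacing, and submit it with hydrogen caps.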